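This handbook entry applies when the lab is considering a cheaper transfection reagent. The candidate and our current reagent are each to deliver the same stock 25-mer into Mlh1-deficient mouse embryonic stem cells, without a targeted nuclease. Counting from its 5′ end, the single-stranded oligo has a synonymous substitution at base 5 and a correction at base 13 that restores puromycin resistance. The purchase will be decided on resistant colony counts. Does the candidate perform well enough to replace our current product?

Each colony arises from a cell that took up the oligo, acquired the central correction and survived selection. Most will lack the base 5 substitution, because the oligo is cut internally. That would call for protection if we wanted clones with both changes. Here resistance requires only base 13, and both reagents deliver an identical oligo, so the counts answer our question.

1. Seed replicate wells from one culture, so that differences in cell condition do not favour either product.
2. Transfect equal amounts of the stock oligo, so that the reagent is the only variable.
3. Run each reagent without oligo as well, to measure spontaneous resistance.
4. Replate known cell numbers after equal recovery periods and apply puromycin together, since timing affects colony yield.
5. Calculate colonies per cell plated and subtract background. Skip genotyping, because the synonymous base has no bearing on the score.
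6. Repeat on another day with the same unprotected stock to confirm the ranking, and buy the cheaper reagent if it matches or beats the current one.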